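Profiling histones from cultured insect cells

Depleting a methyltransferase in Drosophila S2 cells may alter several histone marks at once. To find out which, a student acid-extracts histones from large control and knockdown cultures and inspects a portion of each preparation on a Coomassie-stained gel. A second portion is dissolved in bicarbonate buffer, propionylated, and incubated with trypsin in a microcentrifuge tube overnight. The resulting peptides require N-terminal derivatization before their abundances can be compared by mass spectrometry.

The conditions for phenyl isocyanate (PIC) labeling depend on the route the analyzed material has taken. Peptides extracted after in-gel digestion are under-labeled by the ordinary recipe and are given a 5% stock for 90 minutes. In this example, the digested portion never entered a gel. It is a clean solution digest, and the ordinary recipe applies.

The student should adjust each digest to 10 µl, buffered at pH 8.5 with triethylammonium bicarbonate. A fresh 1% (v/v) stock is made by mixing 1 µl of PIC with 99 µl of acetonitrile in a fume hood, as the vapor is toxic. Each sample receives 3 µl and is kept at 37 °C for 60 minutes. It is then acidified with trifluoroacetic acid, diluted to lower the acetonitrile content, and desalted.

Routine quality control consists of searching with N-terminal PIC (+119.0371 Da) as a variable modification, so that any unreacted peptides can be seen. The comparison of knockdown and control cultures then proceeds normally.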